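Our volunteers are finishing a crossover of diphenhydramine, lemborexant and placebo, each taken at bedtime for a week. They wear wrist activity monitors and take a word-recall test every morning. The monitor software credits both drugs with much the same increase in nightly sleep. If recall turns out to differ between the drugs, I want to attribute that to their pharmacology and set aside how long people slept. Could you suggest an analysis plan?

First establish that they slept equally long. Wrist monitors infer sleep from lack of movement, so someone lying drowsy but awake is easily scored as asleep. A sedating antihistamine may increase that error more than another drug does. Using people as their own controls cannot cancel an error that changes with the tablet.

Have a subset wear the monitors during polysomnography, including EEG/EMG, under placebo and both drugs. Keep the doses and schedule, balance the order and include washouts. Tabulate wake, NREM and REM hourly, treating daytime recordings separately. Each condition's bias is monitor sleep minus EEG sleep. To obtain a drug's real gain, reduce its monitor gain by (drug bias − placebo bias). Do not assume the size of this correction in advance.

Then put confidence intervals on the between-drug differences in EEG total and NREM sleep. If they exclude any substantial portion of the gain, duration alone is an insufficient explanation, although depth may matter. Otherwise, rematch doses using EEG, or report that duration, architecture and direct drug effects all remain possible.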